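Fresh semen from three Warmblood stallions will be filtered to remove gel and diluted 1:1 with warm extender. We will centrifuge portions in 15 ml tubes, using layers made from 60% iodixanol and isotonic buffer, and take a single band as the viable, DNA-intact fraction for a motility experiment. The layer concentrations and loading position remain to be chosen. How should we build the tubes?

**Comments**

This draft lets membership of one band define the product. Whenever wanted and unwanted material come to rest together, the mixture passes for pure. In fluorescent assays of DNA nicks, for instance, dye impurities can migrate with the DNA, so even a sharp band exaggerates labelling.

Here the obvious design, catching sperm between a light layer and a dense one, would conceal damaged cells among good ones and misrepresent the motility of intact sperm. Dead and DNA-fragmented stallion sperm float even on 40% iodixanol, so use that solely as a cushion. They mostly sink through 30% (1.163 g/ml), whereas intact sperm float, and your gradient needs that boundary.

1. Mix stock with buffer at 2:1 for 40% and at 1:2 for 20%.
2. Mix the extended semen 1:1 with stock to reach 30%.
3. Layer 2 ml each of 40%, semen mixture and 20%, from the bottom upwards.
4. Centrifuge at 1,000 × g for 20 minutes at room temperature.
5. Remove the surface band, which is mostly malformed sperm.
6. Collect the 20%/30% interface, keeping the pipette clear of the damaged cells on the cushion.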